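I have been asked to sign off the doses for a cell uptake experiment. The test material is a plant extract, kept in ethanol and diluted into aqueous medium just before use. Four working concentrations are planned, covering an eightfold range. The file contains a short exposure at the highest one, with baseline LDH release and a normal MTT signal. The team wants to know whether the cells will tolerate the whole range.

Most people would approve everything below the dose that passed. That assumes exposure rises with the amount added. An ethanolic extract can precipitate at high doses and look harmless, yet damage membranes at a quarter or an eighth of that concentration. MTT cannot reassure me, since it can stay high for hours in leaking cells.

I therefore need every working dose tested, within a twofold series reaching about eightfold below the lowest. I will dilute in ethanol, add equal volumes to medium, and measure LDH at each planned exposure time. Percentage release is 100 × (treated − vehicle) / (full lysis − vehicle). Reading upward, I will accept only tested doses below the first to exceed 10%, going lower if the bottom one fails.

I will also read the absorbance of cell-free mixtures before and after a brief, gentle spin. A percentage loss that grows with dose indicates precipitation. Evidence that this causes the reversal is thin, so I will add extract to lysate to check for assay suppression too.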